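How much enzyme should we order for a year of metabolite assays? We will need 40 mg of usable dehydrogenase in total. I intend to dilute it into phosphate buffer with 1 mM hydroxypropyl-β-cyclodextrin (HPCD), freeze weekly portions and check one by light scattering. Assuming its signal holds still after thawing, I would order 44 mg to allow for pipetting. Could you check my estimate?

An order of 44 mg assumes that freezing costs you almost nothing, and it could leave you badly short. A motionless signal can come from large aggregates that are no longer growing, even when they contain nearly all the enzyme.

That is known for dilute bovine liver glutamate dehydrogenase frozen in sodium phosphate, where 1 mM HPCD steadies the trace but 75 mM is needed to prevent precipitation. Some proteins are helped by submillimolar HPCD or polysorbate 80, so leave recovery blank in your budget until you have measured it on a small amount.

1. Use your intended concentration, buffer, tubes and freezer. Prepare an additive-free sample and series of HPCD and sorbitol from 0.1 to 100 mM, including 1, 50 and 75 mM. Sorbitol at 50 mM is the first candidate for an enzyme like glutamate dehydrogenase.
2. Reserve part of each sample unfrozen, and put the remainder through one freeze and thaw.
3. If you record scattering, examine the initial radii for particles holding near a micron. Number-weighted sizes can look normal despite severe loss.
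4. Centrifuge, then measure absorbance at 280 nm for the thawed supernatant, A, and its reserved partner, A₀. Your precipitated fraction is f = 1 − A/A₀.
5. Pick the lowest dose that brings f to about zero. More is not automatically better, since concentrated HPCD can slightly lower an enzyme's melting temperature.
6. Confirm size by sedimentation velocity, because a bench centrifuge can leave small aggregates behind. Measure activity per milligram of soluble protein, and divide by the unfrozen value to get r.
7. Calculate the order as 44 mg ÷ [(1 − f) × r]. Losing half the protein, for example, would double it to 88 mg even if the remainder were fully active.

Fix the formulation first, then order the amount that its measured recovery calls for.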